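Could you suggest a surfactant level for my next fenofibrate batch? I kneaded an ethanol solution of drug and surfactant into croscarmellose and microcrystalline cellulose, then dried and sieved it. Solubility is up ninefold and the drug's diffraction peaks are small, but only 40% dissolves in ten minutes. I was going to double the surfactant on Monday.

Change the mixing order first. Drying with cellulose can slow release despite high solubility and low crystallinity, and extra surfactant may not help. Knead the solution into croscarmellose alone, dry it, sieve it, and then blend in the dry cellulose. Where order is the problem, early release can roughly double.

Cellulose speeds release in some formulations, though, and findings vary between labs. Compare ten-minute dissolution for the new batch, a dry blend and your current preparation, keeping composition and granule sieve fraction matched. Adjust surfactant once you know the fastest route.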